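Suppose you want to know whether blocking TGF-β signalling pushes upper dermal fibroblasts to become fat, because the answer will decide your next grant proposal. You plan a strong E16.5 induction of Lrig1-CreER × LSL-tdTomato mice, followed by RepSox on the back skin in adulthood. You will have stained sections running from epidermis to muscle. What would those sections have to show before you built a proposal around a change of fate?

It is tempting to answer, "Red cells at the bottom, since they all started at the top." But you will find red cells at the bottom without any drug. After efficient induction, adult back skin carries this label in the dermal sheath, in reticular fibroblasts and in occasional Sca1+ cells of the adipocyte layer. You could write an entire proposal about the baseline.

So begin with three groups. One is induced and gets RepSox. One is induced identically and gets vehicle. The third, about three mice, is never induced. Match them for genotype, age and hair cycle stage. That third group is your negative control, a job the reticular dermis cannot do.

Next, stain for PDGFRα, adding Sca1 to help identify lower dermal cells. Dlk1 protein is gone after birth, and CD26 is on most telogen fibroblasts, so neither will define your layers.

Now outline every compartment, including upper dermis, dermal papilla, arrector pili, sheath, reticular dermis and adipocyte layer. Take care that sheath cells stay out of the reticular count. Within each compartment of each mouse, divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells.

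Then count the adipocytes themselves, separately. RepSox does produce labelled adipocytes, and a red stromal cell squeezed between two fat cells is a different observation from a red fat cell.

Finally, make two comparisons. Induced vehicle mice minus never-induced mice tells you how much label the embryonic dose caused. That matters for ancestry, because some recombination may occur after birth without tamoxifen. RepSox minus vehicle tells you what the drug changed.

If deep label is alike in those last two groups, claim no drug effect. If labelled adipocytes rise above vehicle, write the proposal around that increase, and make their layer of origin one of its questions, since labelled cells were already living next door.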